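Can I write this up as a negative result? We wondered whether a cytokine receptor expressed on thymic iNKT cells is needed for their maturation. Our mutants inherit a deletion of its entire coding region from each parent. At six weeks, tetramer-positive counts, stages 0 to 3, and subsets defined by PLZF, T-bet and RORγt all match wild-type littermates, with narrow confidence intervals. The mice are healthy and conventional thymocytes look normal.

Best answer: Yes. Normal counts can mislead when a gene is removed partway through development, as with PLZF-Cre, because slow excision and leftover receptor may let cells pass the critical step before they are really deficient. Your animals inherited two null alleles. Their iNKT precursors never made this receptor, so there is nothing to linger and no cell that could escape deletion. You do not need a stage-by-stage study of excision or protein decay.

Use the ordinary littermate comparison. Multiply each population's frequency among live thymocytes by the total live count, and show absolute numbers alongside percentages. Treat each mouse as one observation, account for sex and litter as your design requires, and give the genotype differences with their confidence intervals so that readers can see how large an effect you have excluded.

You can then state that the receptor is not required for normal thymic iNKT numbers, maturation or subset distribution at this age under steady-state conditions. Keep the claim to development, since you have not measured responses to activation.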